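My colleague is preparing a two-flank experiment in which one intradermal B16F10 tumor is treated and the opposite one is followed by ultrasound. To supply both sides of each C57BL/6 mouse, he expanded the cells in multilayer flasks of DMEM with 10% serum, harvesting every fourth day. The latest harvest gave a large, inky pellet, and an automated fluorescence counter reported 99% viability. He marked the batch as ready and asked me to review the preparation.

This batch should be replaced with a fresh thaw. An inky pellet suggests that the cells overgrew between harvests. Near confluence, B16F10 becomes dark and dendritic and loses some of its ability to form tumors. A fluorescence counter tests membrane integrity, just as trypan blue does, so it passes such cells. Pairing the flanks offers no protection either, because both receive the same batch and the design needs both tumors to grow.

For the repeat, he should let density set the schedule. The first split belongs at 50–60% confluence, and all three to five passages must stay under 80%, or roughly 10^5 cells per square centimeter. Inner layers are hard to see, so he should seed an ordinary flask at the same density and examine it daily. Extra cells should come from extra flasks.

At each centrifugation, a gray or white pellet means he can proceed, while a black one means restarting. Viability of at least 95% remains a separate requirement.

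Only one laboratory's experience underlies the color criterion, so he should compare his pellets with a sparse culture and track them against the ultrasound sizes.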